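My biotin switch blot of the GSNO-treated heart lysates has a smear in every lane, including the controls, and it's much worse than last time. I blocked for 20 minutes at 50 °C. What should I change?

Incomplete blocking of free thiols is the likeliest cause. Twenty minutes at 50 °C is standard, so suspect old blocking reagent or too much protein first. Assuming you use MMTS and biotin-HPDP, I'd work in this order:

1. Use fresh MMTS at about 20 mM with 2.5% SDS, keep protein below 1 mg/mL, and block for 30 minutes with frequent vortexing. Keep DTT out of the lysis buffer.
2. Limit artefactual labelling by working away from sunlight, making ascorbate fresh, and including 1 mM EDTA and 0.1 mM neocuproine.
3. Remove leftover biotin-HPDP by acetone precipitation and several 70% acetone washes, then dissolve the pellet completely. Use nonreducing sample buffer without boiling.
4. Reduce detection background by loading less, diluting the streptavidin-HRP further and blocking with BSA, since milk contains biotin.

To tell these apart, run one lysate with the full reaction, without ascorbate, and without biotin-HPDP. A smear that persists without ascorbate but vanishes without biotin-HPDP means poor blocking. One that needs ascorbate in untreated lysate suggests artefactual labelling or endogenous signal, while one without biotin-HPDP points to detection. Sharp bands near 75 and 130 kDa are normal endogenous biotinylated carboxylases.

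Check the Ponceau stain too, because smearing there means degraded or poorly dissolved protein and calls for fresh lysate. If blocking still fails, try 50 mM NEM at about pH 7.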